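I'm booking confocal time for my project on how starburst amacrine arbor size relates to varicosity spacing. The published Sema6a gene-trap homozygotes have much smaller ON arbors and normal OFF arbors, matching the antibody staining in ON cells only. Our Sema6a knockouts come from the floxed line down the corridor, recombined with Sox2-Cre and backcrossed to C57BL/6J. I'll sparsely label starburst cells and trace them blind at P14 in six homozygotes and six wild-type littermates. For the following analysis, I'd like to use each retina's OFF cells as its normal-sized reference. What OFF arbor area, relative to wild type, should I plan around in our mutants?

Littermates and blind tracing take care of most background and scoring effects, and a fixed age limits differences from ongoing growth. Sox2-Cre acts throughout the epiblast, so with an inherited deletion I wouldn't worry about mosaicism. The weaker link is carrying the normal OFF phenotype over from a different allele.

A gene trap depends on splicing into an insertion and can leave some normal transcript or a partial protein, whereas your deletion may leave nothing functional. I don't know that this trap retains activity, but a small remainder could suffice for OFF cells while failing ON cells. The staining doesn't settle it, since a tenth of the ON signal could easily disappear into background. Nor must OFF cells make Sema6A to depend on it. They express its receptor, PlexinA2, and although the mature starburst layers lie roughly ten to fifteen micrometers apart, their processes are within contact range early on. Complete loss could plausibly affect both types.

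How much would that matter? An arbor shrinking from 200 to 180 micrometers across would look quite normal, yet lose 19% of its area. If ON area truly fell to 60% of wild type, that reference would make it appear to be about 74%, hiding a third of the effect. With six animals per group and, say, 10% variation between animals, your confidence interval on the OFF difference would be roughly 13 percentage points either way. A nonsignificant comparison could therefore still conceal a meaningful bias.

I would plan for smaller OFF arbors, using about 80% of wild-type area as a working figure. That number is a guess, and normal size remains quite possible, but it is too uncertain to serve as your denominator. Book enough time to trace both types in both genotypes, and compare each mutant type with its wild-type counterpart, treating the animal as the replicate.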